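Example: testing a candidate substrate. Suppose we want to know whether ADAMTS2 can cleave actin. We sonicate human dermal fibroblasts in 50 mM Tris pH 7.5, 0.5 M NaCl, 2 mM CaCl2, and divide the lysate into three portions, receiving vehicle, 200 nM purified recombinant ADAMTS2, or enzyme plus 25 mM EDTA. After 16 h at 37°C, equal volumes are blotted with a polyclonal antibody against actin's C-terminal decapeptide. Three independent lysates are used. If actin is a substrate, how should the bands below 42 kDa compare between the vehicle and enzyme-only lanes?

Picture what an actin molecule goes through here. Sonication releases it into high salt and calcium alongside the cell's own proteases, and it then spends 16 hours warm while its ATP runs down. Calpains could attack it early, although lysosomal enzymes are mostly less effective at pH 7.5. Some cutting without ADAMTS2 is therefore likely. However, actin in the vehicle portion meets the same proteases for the same time. They would spoil the comparison only by consuming most of the actin or its fragments, which is unlikely for such an abundant protein and would show as a depleted or smeared vehicle lane.

As the hours pass, some actin will also lose its nucleotide and unfold, exposing sites that are normally buried. This happens equally in the vehicle and enzyme portions, so the comparison holds, although it shows cleavability in lysate and doesn't establish cleavage in living tissue.

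Once cut, a piece of actin is visible only if it retains the C-terminal decapeptide and is large enough to stay on the blot. A cut very near either end could be missed, but most internal cuts should leave a detectable product.

If actin is a substrate, you should therefore see new or stronger bands below 42 kDa in the enzyme-only lane, above whatever background the vehicle lane shows. The 42 kDa band may barely weaken. EDTA should suppress the extra bands, and may reduce background bands too because it also inhibits calpains, so vehicle versus enzyme is your main comparison.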